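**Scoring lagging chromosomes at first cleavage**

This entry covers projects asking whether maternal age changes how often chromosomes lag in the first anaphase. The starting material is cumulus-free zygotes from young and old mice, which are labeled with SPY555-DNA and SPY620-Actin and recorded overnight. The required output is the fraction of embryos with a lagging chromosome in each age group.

1. Before staining either group, dissolve the zona in acid Tyrode's, retrieve the embryos immediately, and wash gently in KSOM. Faint laggards are easily missed, and removal reportedly makes labeling much brighter despite the dyes' small size.
2. Set exposure on zona-free pilots, with headroom for condensed chromosomes, because settings from intact embryos may saturate and waste light.
3. Confirm the gain against stained intact siblings at identical, unsaturated settings, because the evidence is only qualitative.
4. Follow cleavage in unstained intact and zona-free controls, because acid can itself damage embryos.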